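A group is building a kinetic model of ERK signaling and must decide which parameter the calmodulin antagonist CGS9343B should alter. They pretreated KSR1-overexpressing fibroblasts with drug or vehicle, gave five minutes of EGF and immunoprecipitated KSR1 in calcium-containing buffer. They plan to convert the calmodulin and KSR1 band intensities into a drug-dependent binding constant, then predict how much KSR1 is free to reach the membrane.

Fitting those bands directly could assign the drug an affinity increase and wrongly predict extra complex in resting cells.

The calmodulin signal is proportional to captured KSR1 times its occupancy, so R = calmodulin/KSR1 tracks occupancy. Differences established in cells can persist through lysis and precipitation. If B is resting R and f is the fraction released by EGF, then:

R(stimulated) = B × (1 − f).

One measurement cannot determine both unknowns. Run EGF alone for 0, 1, 5 and 10 minutes to find when release is complete. Then collect resting and stimulated samples under both treatments in at least three independent experiments. Scale resting vehicle to 1 and calculate:

Δ = R(stimulated) − B, so f = −Δ/B.

Expect B near 1 under both treatments, with Δ near −1 for vehicle and near 0 for drug. In that case, let the drug reduce EGF-triggered release in the model, leaving resting affinity alone.

Check receptor activation before placing that block at the complex itself. Cytosolic retention of KSR1 by calmodulin remains unproven, so test the membrane prediction by fractionation.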